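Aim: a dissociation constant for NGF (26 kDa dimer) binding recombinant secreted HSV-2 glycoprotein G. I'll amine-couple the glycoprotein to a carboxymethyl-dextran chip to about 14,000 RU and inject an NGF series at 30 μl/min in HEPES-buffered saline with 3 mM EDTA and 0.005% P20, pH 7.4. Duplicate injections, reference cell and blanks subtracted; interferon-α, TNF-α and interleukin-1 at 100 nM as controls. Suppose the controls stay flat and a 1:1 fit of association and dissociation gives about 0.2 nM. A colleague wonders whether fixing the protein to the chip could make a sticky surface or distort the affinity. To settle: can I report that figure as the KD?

No. The 0.2 nM is only an apparent affinity on this surface, and it could be much tighter than the true single-site KD. The main trouble is the amount of glycoprotein on the chip, combined with NGF being a dimer.

A generally sticky surface is unlikely, given that three other proteins stay flat at 100 nM and the NGF signal survives reference subtraction. Amine coupling can spoil some binding sites, but that usually just lowers the active fraction. The data are reasonable evidence that NGF binds.

However, 14,000 RU is roughly 14 ng/mm², or on the order of 100 mg/mL within the dextran layer. Taking the glycoprotein as a few tens of kDa, the theoretical NGF capacity is many thousands of RU, whereas kinetic work needs only tens. At that density, a tight binder is probably captured faster than flow at 30 μl/min can deliver it, so association largely reports transport. During dissociation, released NGF rebinds before it can escape. Each dimer may also bridge two neighbouring glycoproteins and stay attached when one contact breaks. Transport and rebinding make the fitted rates unreliable, and bridging genuinely slows release, pushing the apparent KD down. Blanks, duplicates and non-binding controls correct none of this, and a tidy 1:1 fit does not exclude it.

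I'll repeat with roughly 100 to 300 RU of glycoprotein, aiming for a maximum NGF response of about 20 to 50 RU. I'll compare at least two densities and flow rates from 30 to 100 μl/min, allowing a long dissociation. If the constants still shift with density, I'll immobilise NGF sparsely and inject the glycoprotein, provided it is monomeric, or measure the equilibrium in solution. Until the value is independent of density and flow, I can report binding with an apparent subnanomolar affinity on a high-density surface.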